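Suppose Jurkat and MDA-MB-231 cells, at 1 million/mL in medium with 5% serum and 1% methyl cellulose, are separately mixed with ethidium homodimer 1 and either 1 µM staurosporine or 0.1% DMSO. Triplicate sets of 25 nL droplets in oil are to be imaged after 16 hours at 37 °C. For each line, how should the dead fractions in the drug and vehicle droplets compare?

At 1 million cells/mL, a 25 nL droplet holds about 25 cells, with the same medium supply per cell as an ordinary dense culture. That is enough for 16 hours. Ethidium homodimer 1 enters only when the membrane fails, so it will count cells that have reached late apoptosis or necrosis.

Could the methyl cellulose itself harm the cells and distort the comparison? It is an inert thickener that does not cross membranes, and about 1% is routinely used in colony assays in which cells grow for a week or more. It is also present equally in drug and vehicle droplets. It would have to kill most of the control cells overnight to hide the drug's effect, which is implausible. Nor will it appreciably hinder a small molecule that has already been mixed in. Controls in 0.1% DMSO should therefore stay largely viable.

Staurosporine at 1 µM inhibits many kinases and strongly induces apoptosis. Jurkat cells activate caspases within a few hours, leaving time for many to lose membrane integrity by 16 hours. MDA-MB-231 cells generally die more slowly, so more of them will still exclude the dye at imaging.

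In both lines, the dead fraction should be higher with staurosporine than with vehicle. Expect low control values, roughly 5–15%, a large increase for Jurkat, and probably a smaller increase for MDA-MB-231.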